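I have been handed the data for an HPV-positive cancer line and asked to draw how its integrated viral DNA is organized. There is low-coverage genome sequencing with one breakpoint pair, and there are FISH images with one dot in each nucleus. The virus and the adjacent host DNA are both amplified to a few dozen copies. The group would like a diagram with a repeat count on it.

I could draw one array of alternating virus and host, but these data would look much the same with a virus-only array also present. However long, it would add just two host junctions, and its dot could be faint or merged.

So I need a virus-probed Southern blot, using a non-cutter for episomes and a single cutter to separate junction bands from unit-length repeats. The junction bands' signal fraction times total copies estimates my repeat count. I will check it on about a hundred combed fibers with viral and flanking probes, scoring virus-only fibers too. Then I can draw.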